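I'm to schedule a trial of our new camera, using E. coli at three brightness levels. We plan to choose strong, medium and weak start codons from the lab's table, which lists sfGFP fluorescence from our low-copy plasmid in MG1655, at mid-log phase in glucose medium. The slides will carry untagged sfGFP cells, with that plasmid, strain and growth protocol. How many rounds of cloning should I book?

One, provided that numbers collected beforehand describe my cells. Borrowed numbers mislead when they depend on a property that has since changed, making the new case seem like the old. Microscopists who apply other dyes' cubic bleaching law to fixed DAPI near 590 nm, for instance, overestimate the cost of raising two-photon power.

For start codons, the property is the gene that follows. Changing it can shift their strengths severalfold and reorder them, which could cost me a second round. But the table describes sfGFP, and I'm expressing sfGFP, with no tag and identical surroundings. I'd be rebuilding the very constructs it lists.

I'll book one round, take three well-separated codons from the table, confirm the clones by sequencing as usual, and reserve the microscope for straight afterwards.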